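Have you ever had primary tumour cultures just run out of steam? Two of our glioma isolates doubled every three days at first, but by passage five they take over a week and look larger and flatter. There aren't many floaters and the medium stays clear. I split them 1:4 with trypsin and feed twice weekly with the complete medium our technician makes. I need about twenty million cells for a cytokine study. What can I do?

This is common in primary glioma cultures, and large, flat, slowing cells most likely mean senescence or differentiation, especially if your medium contains serum. Your best route is to restart from the earliest frozen vial or fresh tissue.

1. Check the medium recipe. I would use serum-free DMEM/F12 or Neurobasal with B27, N2 and 20 ng/mL each of EGF and FGF2, on laminin. Add growth factors fresh and feed every two to three days. Keep a flask in the old medium, since established serum cultures may not adapt.
2. Passage more gently. Use Accutase and split 1:2 at about 80% confluence, because sparse cultures often stall.
3. Test for mycoplasma, which leaves medium clear, and discard positive cultures.
4. Check for a known tumour mutation, since normal cells can take over and then senesce. IDH-mutant tumours also often fail in culture.

Give the current cells two weeks in the new conditions. If EdU uptake stays low and most stain for senescence-associated beta-galactosidase, move to another isolate or an established patient-derived line.

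Twenty million is only four to five doublings from one million, so bank some early vials on the way. Using 96-well plates with a multiplex assay could cut your requirement considerably. Avoid using the stalled cells, because senescence itself raises IL-6 and IL-8. If your medium contains human platelet lysate, it may not sustain glioma growth and can itself activate interferon signalling. This may vary by isolate, so compare unstimulated IFN-β and MxA mRNA with and without it before the cytokine study.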